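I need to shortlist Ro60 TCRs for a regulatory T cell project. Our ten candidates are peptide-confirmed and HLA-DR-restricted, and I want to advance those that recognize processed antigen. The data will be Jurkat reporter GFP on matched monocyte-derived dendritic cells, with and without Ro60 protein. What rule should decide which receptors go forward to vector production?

Test monocytes or PBMCs in parallel, and select on presenters that stay quiet until given Ro60 immune complexes. A Ro60 reporter can already be firing hard on unloaded dendritic cells, so insisting on an increase there could eliminate a good candidate.

If anti-HLA-DR blocks that baseline, keep the receptor. The ligand might come from the cells' own Ro60, though blockade cannot establish this. Retest candidates with no quiet presenter on another matched donor, and advance those showing a blockable rise over unloaded and control-complex wells.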